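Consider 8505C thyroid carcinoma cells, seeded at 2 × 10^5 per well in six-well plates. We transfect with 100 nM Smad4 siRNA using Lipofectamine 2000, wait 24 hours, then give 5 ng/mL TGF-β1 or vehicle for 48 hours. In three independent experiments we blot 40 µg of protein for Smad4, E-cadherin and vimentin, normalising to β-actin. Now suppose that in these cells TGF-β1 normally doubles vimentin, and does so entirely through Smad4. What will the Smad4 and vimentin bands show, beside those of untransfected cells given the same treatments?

Let's follow the clock. The siRNA removes Smad4 mRNA within about a day, but existing protein has to decay or be diluted by division. We add TGF-β1 at 24 hours and harvest at 72, when knockdown should be well established. Could leftover Smad4 carry the early signal? It could carry some, but vimentin accumulates over two days while Smad4 is falling, so we would expect a small residual induction at most.

We should also ask whether the lipid or 100 nM RNA changes Smad4 regardless of sequence, since untransfected cells meet neither. To mimic or hide a working knockdown, that stress would have to shift Smad4 severalfold relative to β-actin. That is unlikely in cultures that remain healthy. A non-targeting siRNA would check it, but our prediction stays the same.

So we expect a much fainter Smad4 band in transfected cells with either vehicle or TGF-β1, at roughly 10–40% of the untransfected level. Vimentin should double with TGF-β1 in untransfected cells, while in transfected cells it should stay near its vehicle level or rise only slightly. The basal vimentin band should remain, because we have blocked its induction and these anaplastic cells already make the protein.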